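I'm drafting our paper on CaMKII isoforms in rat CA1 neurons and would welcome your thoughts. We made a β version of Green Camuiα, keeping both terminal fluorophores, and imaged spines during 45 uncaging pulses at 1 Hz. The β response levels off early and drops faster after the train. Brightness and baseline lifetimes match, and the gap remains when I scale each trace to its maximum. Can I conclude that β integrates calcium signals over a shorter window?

Hold that conclusion until you know the oligomeric state of both sensors. The double tagging that α tolerates seems to leave much of β in smaller species. Because CaMKII integrates pulses through phosphorylation between adjacent subunits, this could produce your early plateau and fast decay. Matching baselines do not establish assembly, and scaling leaves a kinetic defect untouched.

Put your effort into sizing. Transfect separate HEK293 dishes with each sensor and with singly tagged α and β. After two days, sonicate in buffered saline, ultracentrifuge and inject onto Superose 6, exciting at 475 nm and reading at 507 nm. Compare the area near each reference peak with the area eluting later, and exclude proteolysis on a denaturing gel.

Next, image a β sensor lacking its autophosphorylation site. If yours decays just as quickly, it may lack sustained activity. Should assembly prove poor, move the tags or supply untagged subunits, then size and image again.

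Your difference could still be real, since the evidence against this construct comes from cell-line lysate and endogenous subunits might partly rescue it. For now, write that the sensors differ and that assembly may contribute.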